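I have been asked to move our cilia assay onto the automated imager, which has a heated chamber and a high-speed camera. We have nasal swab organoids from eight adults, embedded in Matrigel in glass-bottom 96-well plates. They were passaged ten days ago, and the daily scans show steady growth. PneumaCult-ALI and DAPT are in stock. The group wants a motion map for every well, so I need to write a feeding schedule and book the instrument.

The usual schedule, borrowed from lung organoids, goes directly into differentiation medium, but it assumes a cavity that most nasal organoids lack. Cilia face inward in Matrigel, so solid spheres probably have nowhere to grow them. The camera could find almost nothing moving.

I will therefore open the lumens first. On days 0 and 2, the wells get Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, without growth factors or inhibitors, including DAPT. The day 4 scan should show more hollow organoids and wider cavities than at baseline. Then I will start complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, plus 10 µM DAPT, feeding every other day.

I will book the imager for days 10–14 and count beating organoids against all organoids, making sure the software keeps solid ones in the total. Acetylated tubulin staining will confirm cilia.

Support for this pretreatment is qualitative, and results elsewhere are mixed. Some wells from each donor will switch directly so I can see whether it helps here.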